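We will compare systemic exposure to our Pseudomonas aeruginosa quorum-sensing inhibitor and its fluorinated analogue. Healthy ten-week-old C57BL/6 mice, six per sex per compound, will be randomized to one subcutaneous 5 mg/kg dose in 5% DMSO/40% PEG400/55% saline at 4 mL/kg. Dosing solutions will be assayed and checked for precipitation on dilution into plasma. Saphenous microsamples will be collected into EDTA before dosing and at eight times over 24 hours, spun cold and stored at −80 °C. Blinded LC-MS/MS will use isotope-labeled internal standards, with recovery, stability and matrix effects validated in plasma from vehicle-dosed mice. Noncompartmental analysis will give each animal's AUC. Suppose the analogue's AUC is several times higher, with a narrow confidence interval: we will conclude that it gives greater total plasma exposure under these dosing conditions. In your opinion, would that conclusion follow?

Your claim concerns total plasma exposure at one dose in one vehicle, so the question is whether anything could create a severalfold difference in measured AUC without a real one.

Blood loss is a possibility, but nine microsamples of roughly 10 to 15 µL remove about 90 to 135 µL from a circulating volume near 1.5 mL. That is under a tenth and applies to both groups, so it should distort little. The dose works out to 1.25 mg/mL in roughly 80 to 100 µL, and you are checking both concentration and precipitation. One compound might still linger under the skin as the cosolvent disperses, but slower or incomplete absorption would be a real contributor to exposure under these conditions.

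PEG400 deserves attention because each mouse receives roughly 1.8 g/kg, several hundred times the drug dose, and circulating polymer can suppress ionization in early samples. Validation in plasma from vehicle-dosed mice addresses exactly that, while labeled internal standards should track any remaining suppression. Faster breakdown of the parent in the tube could also favor the analogue, but cold processing and validated stability make that unlikely.

Sampling could miss part of an early peak or a long tail. Eight sensibly spaced points over 24 hours should usually keep integration errors to tens of percent, well short of a severalfold gap. If the analogue persists beyond the final sample, truncation would understate its advantage. Fluorination adds only about 18 daltons per substitution, so equal mass doses should be close to equal molar doses. It might also increase protein binding, raising total concentrations without raising free drug, but you are not claiming greater free exposure or better activity against Pseudomonas.

Yes, I think the conclusion would follow, and I would go ahead as planned. I am confident that the risk of an artifact this large is low, and your wording stays within what the experiment measures.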